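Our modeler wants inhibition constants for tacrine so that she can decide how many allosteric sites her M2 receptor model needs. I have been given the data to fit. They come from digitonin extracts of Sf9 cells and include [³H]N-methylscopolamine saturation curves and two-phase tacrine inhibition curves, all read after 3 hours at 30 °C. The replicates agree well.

Before counting sites, I need equilibrium data, or her model may explain a timing artifact. Without tacrine, binding in this extract peaks at around 20 minutes and only reaches its lower, stable level by about 9 hours. Sites seem to relax toward weaker binding, even though dissociation looks single-exponential. My 3-hour controls are therefore too high, and the radioligand Kd is suspect too.

I will first verify the 9-to-21-hour plateau at concentrations spanning Kd, then redo saturation at 15 hours, expecting roughly 10 nM.

Tacrine needs separate validation because it can conceal the overshoot while slowing equilibration. Its weaker apparent inhibition constant can drift upward about tenfold with longer incubation, which would distort the separation between her two phases. I will start at 21 hours, add the ligands together in one set and sequentially in another, and extend the incubation until the curves converge. Only those constants will go to her. I will also tell her that cooperativity within oligomers remains an unproven explanation for the overshoot.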